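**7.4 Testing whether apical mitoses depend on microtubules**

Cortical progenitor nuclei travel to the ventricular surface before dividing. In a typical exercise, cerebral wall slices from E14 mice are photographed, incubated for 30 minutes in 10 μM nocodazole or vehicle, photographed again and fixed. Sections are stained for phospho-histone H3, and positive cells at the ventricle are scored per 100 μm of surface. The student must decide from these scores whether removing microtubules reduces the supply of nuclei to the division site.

A density can fall because its denominator grows. Deprived of microtubules, progenitors become shorter and broader, so the wall thins and the apical surface extends. Expect lengthening of roughly 1.2–1.3-fold, enough to lower the score by about a fifth with every mitotic cell still present. A direct comparison would credit this change of shape to failed migration. The response is not consistent across laboratories, so establish its size for your tissue, dose, exposure and mounting.

**Measure the expansion.** On both photographs of each slice, follow the apical contour between identical landmarks, in the direction of sectioning. A counting window of constant width cannot reveal the change. Calculate:

s = (treated length after / before) ÷ (vehicle length after / before)

If only fixed material is available, divide treated by control length between matched anatomical landmarks in littermates.

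**Rescale every treated explant.** This is the essential operation:

Corrected density = s × 100 × count / traced length in μm

Counting all apical mitoses from one matched landmark to the other accomplishes the same thing.

**Verify the geometry.** Look for a thinner wall, wider gaps between sparsely labeled progenitors, or larger ZO-1 outlines in a surface view. Mean endfoot area is especially useful. An increase of about s-fold supports the length correction, whereas an increase near s² indicates equal spreading across the section plane. In that case, sections of fixed thickness require multiplication by s², which may reverse the apparent effect.

**Report and interpret.** Present the raw density, s and the corrected density together, with an interval that includes the error in s. Only the corrected difference bears on migration or mitosis. A persisting shortfall is compatible with fewer nuclei arriving, but because the drug can also delay mitotic exit, measuring blocked arrivals requires live tracking.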